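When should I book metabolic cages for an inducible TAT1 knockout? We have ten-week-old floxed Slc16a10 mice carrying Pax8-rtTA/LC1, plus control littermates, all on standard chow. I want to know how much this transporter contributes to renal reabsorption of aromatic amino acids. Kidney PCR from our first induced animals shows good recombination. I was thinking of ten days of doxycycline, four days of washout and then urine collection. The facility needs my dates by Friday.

Best answer: Book for about five weeks after doxycycline starts. Recombination stops the supply of new transporter, but tubular cells are long-lived and can keep their existing protein for weeks. On day 14 the mRNA may be nearly gone while most of the protein remains in cortex, where most amino acids are reabsorbed.

I would use this calendar.

1. Give both genotypes 2 mg/mL doxycycline in 2% sucrose on days 0–10.
2. Give a booster on days 28–30.
3. By day 28, split each genotype between isocaloric 18% and 40% casein diets, matching age at induction.
4. Habituate the mice to metabolic cages on days 32–34, offering food for 16 hours from lights-off.
5. Collect urine on days 35–36, then take plasma and kidneys. Hold a later booking in reserve.

Before committing the cohort, check pilot mice at roughly two, four and five weeks. Blot membrane fractions from cortex and medulla separately, since faster medullary loss can make whole kidney look reassuring. Depletion is 1 − (normalized knockout signal ÷ normalized control signal), and you want about 90% in cortex. Co-stain sections for TAT1 and B0AT1 to confirm loss in proximal tubules. Repeat these checks on the mice that supply your urine.

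Keep the high-protein arm even if space is tight. Spare transport capacity can cover for a missing carrier on ordinary chow, so a substantial defect may appear only under load. Measure every amino acid on the urinary panel, because substrates of cooperating exchangers can spill too, even with normal plasma concentrations.

The evidence for this timing is thin and comes from another transporter, LAT4. Five weeks is not a proven minimum, and nobody should assume the booster matters more than the wait. Let your TAT1 blots settle the date.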